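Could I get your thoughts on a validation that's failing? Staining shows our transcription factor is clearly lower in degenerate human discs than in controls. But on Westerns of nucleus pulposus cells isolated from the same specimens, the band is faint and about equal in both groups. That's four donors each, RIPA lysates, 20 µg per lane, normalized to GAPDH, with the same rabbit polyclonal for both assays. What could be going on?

Most likely the difference is being lost during cell isolation. Hours in collagenase, and especially expansion in culture, remove the hypoxia, high osmolarity and matrix signals that maintain nucleus pulposus cells, so both groups can fall to the same low baseline. Isolation also selects the healthiest cells from degenerate discs. The fix is to pulverize snap-frozen tissue and extract it directly.

There are three other possibilities, in the order I'd check them:

- RIPA may be leaving the factor in the pellet, since chromatin-bound proteins often extract poorly. Lyse in 1 to 2% SDS with protease inhibitors and sonicate, or prepare nuclear extracts.
- The antibody may be recognizing different things in the two assays. A faint, unchanging band from a polyclonal could easily be nonspecific, and so could the staining. Test knockdown and overexpressing cells, both as lysates and as fixed pellets, and try a second antibody against another epitope.
- The measurements may not be comparable. Differences in cellularity and matrix background can reduce staining without changing the amount per cell, so score the percentage of positive nuclei blind. GAPDH also responds to hypoxia, making total protein or histone H3 a better reference.

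The quickest test is one blot with a known positive lysate, a knockdown or negative control, your RIPA supernatant, its pellet boiled in SDS, and direct extracts of control and degenerate tissue. A strong pellet band points to extraction, while a difference seen only in tissue points to isolation. If your band persists in the negative control, suspect the antibody. Load 40 to 50 µg if you can, and expect tissue extracts to need cleanup because proteoglycans smear the lanes. If the factor is HIF-1α or HIF-2α, oxygen exposure during handling matters too, so freeze immediately.

If the tissue proves too cell-poor to blot, try fixing fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then washing in PBS and digesting. This limits the cells' response to isolation, whereas even a short live digest can deplete short-lived proteins. Lyse in 5% SDS and heat to reverse crosslinks. It's a cartilage method that may not transfer to disc Westerns, so first compare cell yield and your band in specimen halves fixed before and after digestion.

Failing that, staining with an independent antibody plus RNAscope is a reasonable validation, though transcripts don't always follow protein. Add donors if possible, since four per group will reveal only a large difference.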